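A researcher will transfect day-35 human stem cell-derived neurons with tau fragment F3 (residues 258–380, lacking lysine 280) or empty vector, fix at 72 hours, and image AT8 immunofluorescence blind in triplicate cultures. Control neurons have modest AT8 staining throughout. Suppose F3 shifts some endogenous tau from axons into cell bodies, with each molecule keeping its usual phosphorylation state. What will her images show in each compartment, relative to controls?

AT8 recognises tau phosphorylated around serine 202 and threonine 205. F3 spans residues 258–380 and lacks that epitope, so even abundant fragment contributes no direct signal. Staining follows the local amount of phosphorylated endogenous tau, and the modest control signal shows that some molecules already carry the epitope.

One concern is whether enough tau moves to be visible. As rough estimates, a cell body 15 µm across holds about 1,800 µm³, while 5 mm of axon 0.5 µm wide holds about 1,000 µm³. These volumes are comparable, so dilution should not swallow the transferred tau. If the axon initially held twice as much AT8-reactive tau as the soma, moving a quarter would dim the axon by 25% and brighten the soma by 50%. Modest starting staining leaves room for that increase without saturation.

A rise in total tau could also brighten the images without increasing phosphorylation per molecule. However, the supposed change only relocates endogenous tau, and the added fragment is invisible to AT8. Extra synthesis is therefore unnecessary to explain the pattern, and would have to replace all the axonal loss to hide the dimming.

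Her F3-expressing neurons should show brighter AT8 staining in cell bodies and weaker staining in axons than controls, with the sum over the whole neuron approximately unchanged. The somatic gain will probably be easier to see. It would reflect redistribution without hyperphosphorylation, which she can confirm by co-staining with a phosphorylation-independent antibody to an N-terminal epitope absent from F3.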